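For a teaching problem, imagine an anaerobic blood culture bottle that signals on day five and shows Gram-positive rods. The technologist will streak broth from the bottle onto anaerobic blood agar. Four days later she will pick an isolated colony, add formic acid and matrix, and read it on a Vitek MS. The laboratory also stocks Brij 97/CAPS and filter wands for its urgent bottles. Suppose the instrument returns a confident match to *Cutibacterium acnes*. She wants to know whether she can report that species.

**1. When does MALDI-TOF have trouble with this organism in blood cultures?**

The trouble arises when broth is analysed directly. Alkaline Brij 97/CAPS lysis and filtration of BacT/ALERT broth works for most species but misses *C. acnes*, and often misses *Neisseria meningitidis* in seeded bottles. Results differ between laboratories, so anyone using that route should check both species locally and keep a subculture running alongside it.

**2. Which detail decides whether that applies to her sample?**

Her spot comes from a colony grown from untreated broth. It has met neither detergent nor filter. Whether the direct failures come from lysis, from too few cells reaching the spot or from poor extraction of the filtered cells, colony identification works for this species on this instrument. The reagents kept for urgent bottles play no part in her result.

**3. What should she do with the match?**

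She should accept it under the laboratory's ordinary criteria. It is a routine colony identification that agrees with the Gram stain and anaerobic growth, so she reports *C. acnes*.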